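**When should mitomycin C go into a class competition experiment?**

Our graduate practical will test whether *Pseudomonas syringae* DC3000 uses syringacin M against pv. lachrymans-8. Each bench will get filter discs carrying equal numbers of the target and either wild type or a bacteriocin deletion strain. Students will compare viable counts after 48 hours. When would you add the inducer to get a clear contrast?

**Best answer:** I'd leave it out. Mitomycin C boosts the transcript, yet your students could still see no suppression. These strains give the contrast after being dried together and regrown.

Once the discs have grown for 16 hours, give them four hours away from agar at 32.5% relative humidity, followed by 28 hours on fresh plates. Carry undried discs along too.

Expect a smaller target population with wild type, though some will survive. Have each bench verify similar recovery of the two DC3000 strains, then score suppression against the deletion mixture that received the same handling.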